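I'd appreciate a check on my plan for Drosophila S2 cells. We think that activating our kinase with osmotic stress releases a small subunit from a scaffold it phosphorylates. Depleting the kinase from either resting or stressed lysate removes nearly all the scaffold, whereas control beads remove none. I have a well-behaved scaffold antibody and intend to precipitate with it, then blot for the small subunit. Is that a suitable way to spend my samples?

Yes, use the scaffold antibody. That choice causes trouble when a kinase sits on only a small minority of complexes, because the untouched majority masks whatever happens to them. One then has to isolate the kinase to see the affected population. Your depletion shows that almost every scaffold is already associated with kinase in both conditions, so your beads will sample the right complexes. If half of them release the small subunit, expect its signal to drop by about half.

Lyse resting and stressed cells in the same buffer with phosphatase inhibitors. Precipitate from equal amounts of protein, include an IgG control, and wash all samples identically. Blot inputs and eluates for both subunits within the linear range of detection. Divide the small subunit signal by the scaffold signal in each eluate, and compare across independent cultures.

A lower ratio with stable inputs supports release, and a stressed sample pretreated with kinase inhibitor will test whether catalysis is required. A reproducibly flat ratio is real evidence against substantial release in your system.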